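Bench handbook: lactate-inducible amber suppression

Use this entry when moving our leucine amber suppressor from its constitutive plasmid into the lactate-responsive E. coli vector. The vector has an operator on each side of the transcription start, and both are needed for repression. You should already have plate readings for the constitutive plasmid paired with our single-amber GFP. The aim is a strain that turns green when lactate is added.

1. Avoid fusing the tRNA straight to the downstream operator. Transcribed operator RNA can inactivate it, and RNase P may not rescue it.
2. Put a hammerhead ribozyme between them, because self-cleavage removes that extension. A native leader remains untested.
3. Pair the ribozyme's 5′ arm with the tRNA's opening bases and leave no scar, so cleavage falls immediately before nucleotide one.
4. Compare active, catalytically dead and absent ribozymes, with and without lactate, because the evidence covers only one promoter and tRNA. Rescue by the active version alone implicates cleavage.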